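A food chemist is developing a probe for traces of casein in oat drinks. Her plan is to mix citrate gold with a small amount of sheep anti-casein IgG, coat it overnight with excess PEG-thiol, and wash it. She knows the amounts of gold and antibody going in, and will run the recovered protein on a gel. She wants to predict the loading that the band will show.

The band contains only protein that survives processing, so loading = input per particle × fraction retained. Adding antibody first, below saturation, gives it room but does not secure it. Overnight thiol excess probably displaces it, and the fraction remaining after washing can be undetectable. She should therefore couple the IgG to a sulfur-terminated PEG linker before it meets gold, making that fraction roughly 0.5. Ten IgGs offered then predicts five retained. Laboratories disagree about the loss, so she should compare linked and unmodified preparations on her gel.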